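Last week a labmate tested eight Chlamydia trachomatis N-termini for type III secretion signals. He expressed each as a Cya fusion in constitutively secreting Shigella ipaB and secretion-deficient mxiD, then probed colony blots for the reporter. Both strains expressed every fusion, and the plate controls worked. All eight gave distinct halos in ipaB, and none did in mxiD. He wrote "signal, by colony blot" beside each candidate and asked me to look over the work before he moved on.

Compare each fusion's ipaB colony with its mxiD partner, because a halo confined to ipaB is what establishes a signal. All eight pass that comparison, and his calls are right.

Colony blots mislead when the lack of a halo is read as a lack of secretion. An expressed fusion can be secreted without showing one, so any such candidate needs a liquid-culture test, with the supernatant band judged against total expression. Here every candidate has a halo. Nothing is being rejected on plate evidence, and there is nothing for a retest to recover. He can finish in the ordinary way.

First, he should file the paired images with the plate controls, so that a reader can see each halo beside the matching mxiD colony.

Second, he should note that the reporter was detected in both strains. Its presence in mxiD shows that the missing halos there are not simply due to missing protein.

Third, he should keep all eight entries as "signal", with the colony blot named as the supporting assay, just as he has written them.

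Fourth, he should state what is known about specificity. False positives are thought to be uncommon in this assay, but the rate needs checking for each source organism. If the laboratory has not yet tested fusions from cytosolic C. trachomatis proteins, those provide the check.

Finally, he should word the conclusion to match the measurement, which shows that these eight N-termini are recognized by the Shigella type III system. A protein can pass this test and still be detected only inside its native bacterium, so any claim of delivery into host cells needs separate evidence.

With that recorded, he can move on with all eight candidates.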